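A leaf cell glowing both red and green has been colonised by viral genomes carrying both reporters. I've been reading how the frequency of such cells reveals the number of founding genomes. Assume an even colour split when one colour is scarce, and the calculation blames the missing doubles on too few founders.

What stays with me is that a guess entered as a constant comes back disguised as a measurement.

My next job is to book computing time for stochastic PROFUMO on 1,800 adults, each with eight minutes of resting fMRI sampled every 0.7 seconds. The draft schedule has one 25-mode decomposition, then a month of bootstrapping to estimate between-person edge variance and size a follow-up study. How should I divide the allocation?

My own guessed constant is 25. It stands where the even split stood, with edges taking the consequences in place of founder number. If each broad mode lumps together differently timed signals, I'll probably get false edges that change from person to person. Bootstrapping would faithfully preserve them, and I'd size the follow-up around an artefact. The virologists can estimate their share directly, whereas I need separate fits.

With cohorts like mine, 100–150 modes give sparser connectivity that is much more alike between people, even from short scans. The large networks persist, with overlapping subcomponents added. So I'll book fits at 25, 100 and 150 first.

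Next I'll reserve time to count real modes at group and subject level. Classic PROFUMO can end up with around 40, and I can't rely on the newer version alone. I'll choose among the fits by cross-validated prediction of age, which is outside our main analysis, and release the bootstrap jobs only after that.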